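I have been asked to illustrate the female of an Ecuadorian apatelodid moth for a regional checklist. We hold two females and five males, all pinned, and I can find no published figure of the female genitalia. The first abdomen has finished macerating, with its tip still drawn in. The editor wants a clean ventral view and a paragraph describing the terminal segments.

A retracted abdominal tip can hold material that will not survive extension. In Mimallonidae, pouches beside the papillae anales can contain loose setae, apparently from the male, and extending the segments can expel most of them. The evidence is slight, and I don't know whether it applies to this moth. Still, if I clean and extend first, I could illustrate an empty pouch that arrived full.

So the camera comes before the brush. I'll check a male for easily shed setae and photograph any I find. With separate tools and a clean dish of water, I'll then photograph the female dorsally and ventrally, still retracted and unflushed, noting how full any pouches are.

Next I'll extend her slowly, save whatever escapes from each side in its own labeled vial, and repeat both views. The paired images will reveal any loss. Recovered setae that resemble his rather than hers in length, thickness and shape would suggest transfer during mating. If neither pouches nor lodged material appear, I can finish the plate normally.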